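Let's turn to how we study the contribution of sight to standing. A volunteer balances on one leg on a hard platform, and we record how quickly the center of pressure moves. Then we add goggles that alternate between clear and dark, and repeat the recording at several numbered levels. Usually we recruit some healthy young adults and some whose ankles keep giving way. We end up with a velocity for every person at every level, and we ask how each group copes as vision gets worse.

Treat every level as its own category, and let the measured sway tell you which is hardest. You'll be tempted to draw a trend through the level numbers, but think about what the button does. It typically stretches the dark interval and leaves the clear one alone.

Add those intervals to get the cycle length in seconds. Dark time divided by cycle length is your occlusion, and one divided by cycle length is your flicker rate. As the first goes up, the second comes down.

So what should you predict? Healthy people's velocity climbs by something like half at 50% occlusion, then stays about there. With chronic ankle instability, the fast, supposedly gentle level may be the worst. Perhaps quick flicker is unsettling, or perhaps people keep relying on vision until it's obviously useless. Those explanations are untested, and the reversal itself is uncertain.

Check it by counterbalancing the order and testing the group-by-level interaction in both directions before you average anything. For milder occlusion, moving tasks or other populations, pilot afresh.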